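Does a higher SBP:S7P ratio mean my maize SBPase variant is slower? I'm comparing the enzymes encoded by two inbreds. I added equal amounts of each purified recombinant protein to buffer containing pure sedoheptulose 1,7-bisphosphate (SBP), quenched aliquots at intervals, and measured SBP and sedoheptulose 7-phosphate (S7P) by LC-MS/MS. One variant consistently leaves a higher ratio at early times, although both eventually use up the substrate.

Yes, under those assay conditions. SBP readings become doubtful in maize or cassava leaf extracts, where an inactive pool or a lookalike compound can swell the peak, and ¹³CO₂ labelling is needed to find the working fraction. Your tubes contain purified enzyme and pure substrate, all of which gets consumed, so take the amounts at face value. Plot S7P against time, fit the initial linear portion, and divide the slope by the amount of enzyme. Compare those specific activities across independent preparations, with a no-enzyme blank and identical activation conditions.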